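Intact ribosomal RNA seems to say that an RNA-cutting Cas13d enzyme spares bystander transcripts. Yet an enzyme can leave it whole while disturbing hundreds of genes, possibly because it prefers other substrates. In general, a test tied to one special interaction overlooks activity that proceeds without it.

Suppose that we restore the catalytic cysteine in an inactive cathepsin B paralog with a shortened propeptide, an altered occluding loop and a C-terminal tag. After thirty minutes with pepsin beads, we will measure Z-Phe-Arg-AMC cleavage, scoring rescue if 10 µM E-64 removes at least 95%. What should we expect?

This criterion also hangs on an interaction that a working enzyme may lack.

| Part | Cas13d | Paralog |
|---|---|---|
| Activity sought | Bystander damage | Proteolysis |
| Added demand | Cutting ribosomal RNA | Binding E-64 |
| False verdict | Harmless | Still dead |

The mutant may fail even if revived. Evidence is limited to one paralog, but such an enzyme can resist E-64, for unknown reasons, and escape probe labelling. It can also digest itself quickly, a complication with no counterpart in the table, so timing must change too.

Run an activation time course at pH 4 and room temperature, concentrating on the first five minutes. Stop with 10 µM pepstatin A, remove the beads and assay at once. Judge rescue by reproducible cleavage absent from the identically treated parent and a pepsin-only mock, and drop the 95% rule.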